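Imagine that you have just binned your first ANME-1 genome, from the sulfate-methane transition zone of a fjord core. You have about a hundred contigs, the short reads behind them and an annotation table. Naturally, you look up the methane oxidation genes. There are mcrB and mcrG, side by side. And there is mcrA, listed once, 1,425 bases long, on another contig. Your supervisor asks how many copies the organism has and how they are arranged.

You cannot answer from that table, because it shows only what the gene caller recognized. A full mcrA runs to about 1,700 bases. Some ANME-1 keep one of those in the operon and a shorter near-duplicate elsewhere. Assemblers struggle with repeats, which may be why a contig can stop partway into the operon copy. The software skips the stump, and you count one gene where there are two.

So start with coordinates. How close is each mcr gene to a contig end? If your short gene has sequence to its left and right, no contig break made it short. Now read its neighbors. You are looking for XerC/XerD-type tyrosine integrases on both sides, perhaps with COG4090 genes.

Here is the part I most want you to remember. Go to mcrG and cut out the raw DNA from there to the end of the contig. Search all six frames against full-length ANME-1 McrA. If only a little is there, align nucleotides. Searching your predicted proteins will never find something that was never predicted.

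Suppose you get a hit. Line it up, along with the short gene, against a complete reference. Do they cover the same positions but have different neighbors? That points to two loci. Do they fit together, give or take assembler overlap, with the short gene running off its contig? Then one split gene is still possible.

Check the assembly graph and the reads crossing each junction. Make sure both contigs look like ANME-1 and have comparable coverage.

With integrases and a stump, tell your supervisor that you probably have an mcrBGA operon interrupted by assembly, plus a separate truncated mcrA. With too little DNA to search, say you cannot tell. Our knowledge here comes only from MAGs, so seek confirmation by PCR or long reads. And we do not yet know what the short copy does.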